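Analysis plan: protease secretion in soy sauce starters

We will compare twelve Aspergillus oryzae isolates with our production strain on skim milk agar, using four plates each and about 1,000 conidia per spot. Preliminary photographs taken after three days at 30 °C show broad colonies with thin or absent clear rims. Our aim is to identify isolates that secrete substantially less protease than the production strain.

Thin rims may reflect mycelium covering cleared agar, and earlier readings may precede sufficient enzyme accumulation. We will therefore grow all plates for three days at 30 °C, mark the colony edges, and hold them for seven days at 4 °C, protected from drying. Cold halts growth while secreted enzyme keeps digesting. On day 10, we will report colony diameter C, clearing diameter H, and (H − C)/2. Because these timings are not optimized, a pilot will check that colonies stay at their marks and a known producer clears beyond its edge. Supernatant assays will confirm apparent deficits.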